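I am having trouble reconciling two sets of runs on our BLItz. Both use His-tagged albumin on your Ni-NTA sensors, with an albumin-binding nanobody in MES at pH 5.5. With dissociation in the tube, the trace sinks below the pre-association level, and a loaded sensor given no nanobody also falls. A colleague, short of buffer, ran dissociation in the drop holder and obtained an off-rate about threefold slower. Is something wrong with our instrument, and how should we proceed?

Your instrument is very probably fine. The falling nanobody-free sensor points to albumin leaching from the Ni-NTA, because the His tag becomes protonated and binds poorly at pH 5.5. That takes the trace below baseline and inflates the apparent off-rate.

In the 4 µL drop, net leaching can essentially stop, probably because released albumin stays nearby and rebinds. That could explain much of the threefold gap. However, the nanobody can rebind too, making its off-rate look too slow, and evaporation adds drift after about five minutes. I would not report either value yet.

To confirm, run a loaded sensor without nanobody in a tube at pH 7.4, then at pH 5.5. A trace that falls only in acid indicates tag release. If both fall, reduce the loading and check for chelators or imidazole. Repeat at pH 5.5 in a drop, where a level trace after the transfer shift would show that your colleague's runs largely escaped leaching.

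The best fix is lightly biotinylated albumin on streptavidin sensors, or amine coupling if you prefer. Load to about 0.5 to 1 nm, equilibrate in MES until flat, and always dissociate in a fresh 250 µL tube. Twenty such steps need only 5 mL of buffer. Fit four or five nanobody concentrations globally after subtracting a loaded, buffer-only reference.

You can salvage the existing tube runs by subtracting a reference with matched loading and timing, provided the drift is reproducible and small beside the binding signal. Never apply that tube reference to the drop runs, whose drift differs. Nanobody rebinding in drops cannot be corrected by subtraction.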